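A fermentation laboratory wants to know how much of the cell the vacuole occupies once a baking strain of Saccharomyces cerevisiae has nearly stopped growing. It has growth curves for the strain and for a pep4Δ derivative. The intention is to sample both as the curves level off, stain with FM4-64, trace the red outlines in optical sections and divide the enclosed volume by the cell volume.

A red outline records where the dye has got to when the picture is taken. FM4-64 enters the plasma membrane, passes through endosomes and finally reaches the vacuole. After a chase of length t, approximately:

Total signal(t) = surface(t) + endosomal(t) + vacuolar(t).

Tracing all red membranes measures vacuoles only when the first two terms are small. That takes about 0.5 hours in log phase, but delivery is so much slower in early stationary phase that about 3 hours should be allowed. In pep4Δ cells, as in atg15Δ cells, those terms often remain substantial at 3 hours. A shared t can therefore make slow transport look like small, fragmented vacuoles. It follows that t must be found for each strain.

1. Choose one imaging age, T, in early stationary phase from the growth curves.
2. Label for 5 minutes with 2 µM dye, wash, and chase at 30 °C. Do all three in the culture's own cell-free spent medium, since fresh medium can inhibit vacuolar membrane protein internalization.
3. Begin with t = 3 hours for the parent, and try 3, 4 and 5 hours for the derivative.
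4. Score the proportion of cells showing a rim confirmed by transmitted light, and the proportion showing surface or punctate signal. Adopt the smallest t that dependably identifies the vacuole.
5. Because membrane protein turnover continues during the chase, hold T constant and set pulse time = T − t for each strain. Run the parent at the longer t as well.
6. If no t works, measure from transmitted light or an independent marker, and state the fraction incompletely labelled. Verify that any protein marker stays on the rim, since many enter the lumen at this stage.

Three hours is a working value with only qualitative support, and the cause of the delay is unknown. Longer chases are unproven, and a baking background may behave differently, so apply step 4 to the parent too.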